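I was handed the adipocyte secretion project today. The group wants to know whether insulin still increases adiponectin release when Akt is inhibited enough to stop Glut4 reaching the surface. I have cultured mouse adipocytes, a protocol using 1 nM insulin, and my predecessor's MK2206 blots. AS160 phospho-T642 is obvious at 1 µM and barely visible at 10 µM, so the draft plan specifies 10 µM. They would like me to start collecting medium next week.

First I must choose the dose from Glut4 translocation itself. The band at 1 µM could accompany a completely blocked response, and even discounting its intensity might predict movement that isn't there. If 10 µM is excessive, I could mistake an off-target loss of secretion for Akt dependence.

I'll prepare cells carrying HA-Glut4-GFP, alone or with inhibitor-resistant Akt2-W80A, keeping both close to endogenous abundance. They get two serum-free hours, 60 minutes of inhibitor, and 30 minutes of 1 nM insulin. The series will be vehicle plus half-log increments from 0.01 to 10 µM, each paired with a no-insulin well.

I'll stain surface HA with the membranes intact, subtract background, and take HA/GFP for around 50 cells per condition, on at least three occasions. Glucose uptake won't substitute, since Glut1 contributes to it.

My remaining fraction is (drug plus insulin − drug only) / (vehicle plus insulin − vehicle only). Assuming my noise permits, I'll fix the tolerance at 10% before starting and accept the lowest dose that passes. I expect roughly 1 µM to be enough. Blots only need to show that the drug reached Akt.

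Next comes rescue. At my dose, W80A cells should translocate normally, with an insulin dose-response matching uninhibited controls. Without drug, the mutant should change nothing. Its resistance is only established through 1 µM, so failure higher up could mean either mutant inhibition or off-target action. I need full block and full rescue together.

Reports from different labs conflict, so I'll blot sister wells to see whether the band really outlasts the response here.

Then I can collect medium, including from W80A cells. If collection requires different timing or more insulin, I'll titrate again. And if secretion persists, I won't call it Akt-independent, because stopping Glut4 doesn't prove that every Akt output has stopped.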